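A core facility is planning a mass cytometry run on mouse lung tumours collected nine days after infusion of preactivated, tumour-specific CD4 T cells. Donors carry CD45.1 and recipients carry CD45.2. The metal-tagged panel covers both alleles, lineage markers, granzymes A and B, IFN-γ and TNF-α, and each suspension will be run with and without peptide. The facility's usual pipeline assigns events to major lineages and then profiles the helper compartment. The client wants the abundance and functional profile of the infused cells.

The right order of analysis follows from how each label reaches the detector. CD45.1 records a cell's ancestry. CD4 records what it currently displays, and activated donors in tumours can yield a sizeable CD4-negative population within a week. A pipeline that assigns lineages first will leave those cells outside the helper compartment, whether the antibodies carry metals or dyes.

Let N be all donor events and f the fraction without CD4. The helper compartment contains H = N(1 − f) donors, so N = H/(1 − f).

Now let a readout have frequency a among CD4-positive donors and b among the rest. There are N(1 − f)a + Nfb positive events, giving an overall frequency of (1 − f)a + fb. The pipeline reports a, so its error is f(a − b).

For granzymes, b tends to exceed a, and the report is too low. For joint IFN-γ and TNF-α production, b tends to be smaller, and the report is too high. Acquiring more events removes neither error. The procedure is therefore as follows.

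1. Document the purity and CD4 staining of the infused cells, and omit CD4 selection at harvest.
2. Remove calibration beads and select intact, live singlets.
3. Define donors by CD45.1 before any lineage assignment, using tumour-bearing mice given no cells to set the threshold. This step matters most.
4. Obtain f from the peptide-free aliquot, because restimulation can reduce CD4.
5. Check that CD4-negative donors express TCRβ, respond to peptide and lack CD8, B-cell, NK, myeloid and erythroid markers.
6. Estimate abundance by multiplying the donor share of live events by the suspension's live cell count.
7. Present each readout for all donors and for both subsets.

Support for this pattern comes from a single transgenic specificity. Your own value of f will show how much it matters here, and if it is near zero the two analyses will agree.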